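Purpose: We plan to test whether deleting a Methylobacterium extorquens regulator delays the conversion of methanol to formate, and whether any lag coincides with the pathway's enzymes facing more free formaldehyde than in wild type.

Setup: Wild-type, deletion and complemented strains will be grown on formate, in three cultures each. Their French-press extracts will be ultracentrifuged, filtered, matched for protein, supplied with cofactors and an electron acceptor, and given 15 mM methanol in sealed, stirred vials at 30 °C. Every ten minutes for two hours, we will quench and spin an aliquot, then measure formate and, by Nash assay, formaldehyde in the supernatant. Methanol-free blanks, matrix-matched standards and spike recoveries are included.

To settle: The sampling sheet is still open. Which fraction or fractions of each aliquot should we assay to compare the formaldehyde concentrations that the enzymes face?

Our enzymes will be working in a cleared, stirred solution. The French press destroys the boundary between periplasm and cytoplasm, and ultracentrifugation and filtration remove surviving cells and nearly all membrane vesicles. In intact cells, formaldehyde in the medium could differ considerably from that around the enzymes, but our vials should have no compartment that hides a separate pool. The pellet we get after quenching will be mostly protein that was dissolved a moment earlier.

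That pellet could carry some formaldehyde attached to amines or thiols. However, bound formaldehyde is not part of the free concentration, so recovering it and adding it to our measurement would take us further from what we want. Matching protein should keep nonspecific binding similar across strains, and our spike recoveries will reveal unequal losses during processing. Nor do we need the headspace, since the vials are sealed and formaldehyde stays overwhelmingly in water as its hydrate. Background colour from extracts or cofactors is covered by the blanks and matrix-matched standards.

The remaining risk runs in the other direction. Quenching and heating with Nash reagent can release formaldehyde from reversible adducts, including those with the pathway's folate and methanopterin carriers, so the supernatant may read above the truly free level. We supply the same cofactors to every extract, and the native carriers are diluted on lysis, so we expect this contribution to be similar among strains. It would matter most if a strain difference were small enough to fit within the carrier pool. Assaying the pellet would not correct it.

We can therefore be fairly confident that a substantial excess in the deletion supernatant, coinciding with delayed formate and reversed by complementation, would mean greater exposure of the enzymes in that extract. We will put only the quenched supernatant on the sampling sheet, measuring formaldehyde and formate from the same aliquot at each time. Our one precaution is to report the values as Nash-reactive formaldehyde, a proxy for the free concentration.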